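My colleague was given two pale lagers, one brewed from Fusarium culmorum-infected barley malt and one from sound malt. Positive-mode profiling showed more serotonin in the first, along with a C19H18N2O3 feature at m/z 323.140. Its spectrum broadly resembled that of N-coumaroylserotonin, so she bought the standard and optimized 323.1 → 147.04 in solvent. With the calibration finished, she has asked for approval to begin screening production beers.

I would hold approval, because the calibration shows only that the instrument measures the standard. In beer of this type, the feature can be an isomer that yields cinnamoyl near m/z 131.050 in place of coumaroyl at 147.044. Its extra oxygen belongs to the amine, so the formula is unchanged. Neither higher serotonin nor a general spectral resemblance excludes it, and her screen could pass affected beer as clean.

She should reopen the lager's spectrum and subtract its acyl ion from the precursor. A fragment at 131.050 with a loss of 192.090 calls for 323.1 → 131.05, tuned on the lager extract, with 103.05 and 77.04 tried as qualifiers. Her existing transition remains useful for a spiked aliquot, where a separate coumaroyl peak would exclude the original identity.

Before screening, she should confirm that the revised signal lines up with the profiling feature and is weaker in the sound-malt lager. Results should be relative responses for a putative oxygenated cinnamoyl-serotonin derivative. Its occurrence across cultivars and isolates is uncertain, so other beers need the same fragment check.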